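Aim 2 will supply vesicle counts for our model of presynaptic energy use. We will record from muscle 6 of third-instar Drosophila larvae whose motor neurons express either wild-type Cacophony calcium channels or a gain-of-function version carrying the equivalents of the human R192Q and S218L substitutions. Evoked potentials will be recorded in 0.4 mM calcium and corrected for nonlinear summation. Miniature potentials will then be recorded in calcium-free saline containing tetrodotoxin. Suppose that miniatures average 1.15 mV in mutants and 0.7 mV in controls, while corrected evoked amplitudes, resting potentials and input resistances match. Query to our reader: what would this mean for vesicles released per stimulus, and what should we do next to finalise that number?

Quantal content is the corrected evoked amplitude divided by the response to one vesicle. With matching numerators, the mutant-to-control ratio would be 0.7/1.15, or 0.61, implying 39% fewer vesicles. A 30 mV response, for example, would give 26 rather than 43. The arithmetic holds only if the average miniature represents one vesicle in both genotypes.

Passive muscle properties are unlikely to explain a 64% increase, since input resistance and resting potential match. Equal evoked amplitudes receive similar summation corrections, so errors there largely cancel. Chance overlap is also too rare: at five miniatures per second and a five-millisecond resolving time, only about 2.5% would merge.

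Coordinated release could be large enough. If roughly two thirds of mutant miniatures contained two normal quanta, their mean would be 1.15 mV with no change in evoked vesicle number. Tetrodotoxin removes action potentials and calcium-free saline suppresses influx, but neither empties internal calcium stores, which a chronically overactive channel might alter. Fuller vesicles or more receptors remain possible, although a presynaptic gain of function gives little reason to assume either.

Averaging more miniatures cannot separate these explanations, and broad amplitude distributions can hide multiple peaks. Counting transmission failures avoids the suspect denominator. At low release probability, quantal content is the natural logarithm of trials divided by failures, and 500 trials with a third failing give about 6% precision. Dividing the mean response, failures included, by that content gives the size of an evoked quantum.

The apparent 39% reduction should stay out of the model, because there is a substantial, unproven risk that mutant miniatures contain several vesicles. Measure evoked quantal size in both genotypes by failure analysis in lowered calcium, keeping stimulation securely above nerve threshold. Divide the corrected 0.4 mM amplitudes by those sizes to finalise the counts.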